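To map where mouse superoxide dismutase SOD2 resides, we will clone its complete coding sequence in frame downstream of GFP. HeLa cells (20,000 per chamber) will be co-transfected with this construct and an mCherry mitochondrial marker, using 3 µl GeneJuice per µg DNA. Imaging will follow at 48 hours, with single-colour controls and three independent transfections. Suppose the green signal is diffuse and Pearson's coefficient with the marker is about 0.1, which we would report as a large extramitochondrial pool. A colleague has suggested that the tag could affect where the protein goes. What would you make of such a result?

The deciding feature is the order of the fusion. SOD2 is made with an N-terminal presequence of about 24 residues, which engages the mitochondrial import receptors, leads the chain through both membranes and is cleaved in the matrix. Cloning downstream of GFP puts roughly 240 residues ahead of that signal, where it needs to be at the free end.

The rates make this worse. At roughly five residues per second, GFP takes most of a minute to synthesize and emerges before the presequence exists. It then folds into a stable barrel about 3 by 4 nm, whereas the import pore is roughly 2 nm wide. For the experiment to be informative, most fusion molecules would have to be imported despite the displaced signal and the folded domain. Very few are likely to be. Fluorescent protein would instead accumulate in the cytosol over the 48 hours, giving just the diffuse signal and coefficient near 0.1 described.

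Overexpression could also saturate import, but that would normally leave bright mitochondria over a diffuse background, especially in dim cells. Mitochondria occupy very roughly a tenth of the cytoplasm, so importing even half the protein would make them about nine times brighter than their surroundings. A correctly localized mCherry marker would also show that import still works. Saturation is therefore a poor explanation for an almost complete lack of colocalization.

The colleague is right, and the result should be read as a targeting artefact and not reported as an extramitochondrial pool. The construct should be rebuilt as SOD2 followed by GFP, with the presequence at the N terminus and the stop codon removed, and imaged at modest expression. That version should colocalize strongly with the marker. Any remaining claim of an outside pool would need support from immunostaining or fractionation of endogenous SOD2.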